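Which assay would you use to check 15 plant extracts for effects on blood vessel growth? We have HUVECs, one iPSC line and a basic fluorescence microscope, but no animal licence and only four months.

Use a HUVEC spheroid sprouting assay in collagen. It gives results in three days, detects both stimulation and inhibition, and suits a basic microscope. Establishing iPSC vessels could take most of your four months.

1. Find non-toxic doses with a 24 to 48 hour viability test at roughly 1 to 100 µg/mL, keeping DMSO at 0.1%. Include cell-free wells, because plant compounds can fluoresce or reduce assay dyes.
2. Form spheroids overnight in hanging drops, using 500 to 1,000 HUVECs below passage 6 in medium with about 0.25% methylcellulose.
3. Embed them in 1.5 to 2 mg/mL neutralised collagen I. Add three non-toxic doses of each extract, with and without 25 ng/mL VEGF. Include vehicle, VEGF alone and VEGF plus 1 µM sunitinib.
4. After 24 hours, photograph ten spheroids per condition and measure total sprout length in Fiji, blinded to treatment. Repeat in three independent experiments.

Allow a month for setup, two for testing and one for confirmation. The fibrin bead assay with fibroblasts is a good follow-up for the best two or three extracts, because it forms lumens over one to two weeks. If spheroids prove troublesome, Matrigel tube formation is easier, though less specific for angiogenesis.

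Check stimulatory extracts for endotoxin, and retest inhibitory ones after tannin removal, since both contaminants can produce misleading hits.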